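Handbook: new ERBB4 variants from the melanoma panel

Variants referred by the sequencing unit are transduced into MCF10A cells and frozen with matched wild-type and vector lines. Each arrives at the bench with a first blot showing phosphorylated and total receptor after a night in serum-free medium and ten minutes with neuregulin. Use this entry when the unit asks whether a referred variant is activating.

Activating variants can match wild type after a short pulse yet exceed it under the sustained deprivation used for growth assays. Log a first-blot match as undetermined and proceed.

1. Thaw early passages and check expression, because wild-type ERBB4 can fade in long culture.
2. Plate sparsely in complete medium to allow continued growth. Include wild type, vector and the known activator S303F, which shows whether the run can detect activation.
3. Wash the next day, then **culture for eight days without EGF**, retaining 10% serum and other supplements, with and without 50 ng/mL neuregulin-1β. Feed all wells together. This step lets hidden differences emerge.
4. Blot on day 8 with a loading control. Normalise phospho-ERBB4 to total ERBB4, since receptor levels can change, then to wild type in that medium.
5. Report reproducible increases as activating, ideally backed by parallel growth measurements.
6. Disregard negatives if S303F matches wild type. Otherwise, retest them in IL3-deprived Ba/F3 cells, because models often disagree.

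The eight-day period rests on sparse evidence. Check it with an S303F time course if separation is poor.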